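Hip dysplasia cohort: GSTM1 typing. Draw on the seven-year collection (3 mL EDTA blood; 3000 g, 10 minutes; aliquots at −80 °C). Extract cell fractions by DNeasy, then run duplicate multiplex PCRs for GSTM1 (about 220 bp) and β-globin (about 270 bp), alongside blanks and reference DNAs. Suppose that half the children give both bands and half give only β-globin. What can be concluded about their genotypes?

Because the null genotype is read from a missing band, I need to ask whether anything in the handling could remove the GSTM1 product while sparing β-globin.

My first thought is seven years of storage. Freezing and thawing rupture cells and shear some DNA, but −80 °C nearly halts chemical damage, and EDTA binds the metals that nucleases need. Fragments would have to shrink to a few hundred bases to matter, whereas I would expect many kilobases. Damage would also tend to remove the longer, 270 bp control first, and every child gives that band.

Next I consider carryover. EDTA can tie up the polymerase's magnesium, haem from lysed red cells inhibits PCR, and so can the kit's guanidine and ethanol. The column washes and drying spin normally remove these, and any residue would have to suppress only GSTM1, in both duplicates, while β-globin amplified in the same tube. That is unlikely. The initial spin simply puts the leukocytes in the cell fraction, which is the part being extracted.

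Could the positive bands be false? Stray amplicon on tubes or tips, or priming on a related GSTM gene, could supply one, but clean blanks and a known null reference lacking the band would argue strongly against both. Finding half the children null also fits the frequency in many European and Asian populations.

With the controls behaving, I would conclude that the children giving only β-globin are homozygous for the GSTM1 deletion, and those giving both bands carry at least one copy. This assay cannot distinguish one copy from two, which needs a copy-number or deletion-junction assay. Under Hardy–Weinberg proportions, the deletion allele frequency would be roughly 0.71, so about five in six positive children would be heterozygous. Any link to hip dysplasia would require comparison with unaffected children.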